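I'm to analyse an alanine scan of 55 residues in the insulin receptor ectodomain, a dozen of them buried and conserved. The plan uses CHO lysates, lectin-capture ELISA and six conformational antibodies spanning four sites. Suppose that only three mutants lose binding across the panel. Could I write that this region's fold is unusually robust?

I'd be arguing from an absence of failures in material that has been through a purification step. Defects can go unseen if the handling removes or disguises the molecules that carry them.

Whether detergent and lectin actually do either is unproven. What is known, on limited evidence, is that this format can flag far fewer mutants than cell staining does. Three could be a serious undercount, and my robust region could be a fragile one.

I could write only that the others "retained antibody binding after solubilization and lectin capture". Tolerance needs confirmation on receptor in membranes. I'll request flow cytometry on fixed, permeabilized cells, with titrated antibodies and the same flag in both assays: all six below 50% of wild type. The passing mutants must be included, and if we can only sample them, I'll make sure that the buried, conserved dozen go in.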